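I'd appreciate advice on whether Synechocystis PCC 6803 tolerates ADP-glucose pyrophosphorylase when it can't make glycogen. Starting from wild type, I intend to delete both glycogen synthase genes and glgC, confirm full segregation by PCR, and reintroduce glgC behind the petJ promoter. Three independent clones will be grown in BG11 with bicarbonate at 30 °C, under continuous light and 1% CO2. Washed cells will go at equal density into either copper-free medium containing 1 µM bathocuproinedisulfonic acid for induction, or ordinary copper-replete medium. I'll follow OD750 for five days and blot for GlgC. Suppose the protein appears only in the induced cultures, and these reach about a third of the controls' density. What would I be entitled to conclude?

Let's draw the two flasks and mark what differs: one has GlgC, but it also lacks copper. Using copper withdrawal as a switch assumes that the organism can photosynthesise without it. In something wholly dependent on plastocyanin, that assumption would fail, and we could get a large growth defect from induction alone.

Here, though, we are using the promoter in its native organism. The petJ gene encodes cytochrome c6, the iron-containing carrier that Synechocystis makes to replace plastocyanin when copper is scarce. The signal that induces our enzyme therefore also induces the replacement, and BG11 supplies the iron. Copper-dependent cytochrome oxidase may suffer, but respiration contributes little to growth under continuous light with ample CO2. Bathocuproinedisulfonic acid at 1 µM is a mild, largely impermeant scavenger of trace copper. We would need these conditions to remove two-thirds of the yield, whereas we expect little or no loss. Growing the triple-deletion parent in both media would document that.

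Next, could we be comparing strains that have already adapted to the problem? We remove glgC as well as the synthases and restore it under repression, so there should be little selection against it beforehand, provided glgC goes before the last synthase and the plates contain copper. The blot supports that repression. Escape mutants arising during induction would shrink the difference rather than create it.

We can therefore conclude that expressing GlgC substantially impairs growth when glycogen synthesis is blocked, under these conditions. The likeliest explanation is that ADP-glucose accumulates without its main outlet, trapping adenylate and phosphate. Establishing that mechanism would take metabolite measurements and a catalytically inactive GlgC or synthase rescue. A threefold lower OD750 demonstrates poor tolerance, but to claim that the cells die we would need viable counts on copper-replete plates.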